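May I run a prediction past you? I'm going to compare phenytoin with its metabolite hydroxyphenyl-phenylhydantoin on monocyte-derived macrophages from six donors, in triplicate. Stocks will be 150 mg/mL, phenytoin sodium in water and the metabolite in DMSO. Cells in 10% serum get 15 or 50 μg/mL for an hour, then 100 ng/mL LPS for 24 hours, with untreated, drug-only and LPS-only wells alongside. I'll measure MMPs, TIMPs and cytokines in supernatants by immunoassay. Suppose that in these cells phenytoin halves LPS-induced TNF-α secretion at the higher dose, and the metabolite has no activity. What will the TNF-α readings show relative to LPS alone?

My first thought is about the solvents, since only the metabolite comes with DMSO and there is no vehicle well. Going from 150 mg/mL to 50 μg/mL is a 3,000-fold dilution, which leaves about 0.033% DMSO, and the lower dose leaves 0.01%. DMSO can dampen TNF-α secretion, but I would expect a substantial effect only as it approaches 1%, roughly thirty times the higher level here. A matched vehicle plus LPS well would be tidy, but its absence is unlikely to make an inactive metabolite look active.

Next I wonder about delivering the phenytoin. The sodium salt gives an alkaline stock, but that dilution into buffered medium will barely move the pH. Solubility deserves more attention, because 150 mg/mL is very concentrated and the solution can throw out free phenytoin as it absorbs carbon dioxide. The final dose is also near the free acid's aqueous limit, although warmth and serum binding help. I would make the stock fresh and, if it is cloudy, remake it at about 10 mg/mL, since filtering off solid would lower the dose. Modest losses would only soften the inhibition, and it would take losing most of the drug to hide it.

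The timing suits the question. The drug is present before LPS arrives and throughout the early burst of TNF-α, so a halving of secretion should still show in the 24-hour supernatant, provided samples are diluted into the assay's range.

I therefore expect 50 μg/mL phenytoin plus LPS to read about half of each donor's LPS-only value, and the metabolite plus LPS to read about the same as LPS alone at both doses. Your premise does not fix the effect of 15 μg/mL phenytoin, though it will probably be smaller. Untreated and drug-only wells should stay near baseline.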